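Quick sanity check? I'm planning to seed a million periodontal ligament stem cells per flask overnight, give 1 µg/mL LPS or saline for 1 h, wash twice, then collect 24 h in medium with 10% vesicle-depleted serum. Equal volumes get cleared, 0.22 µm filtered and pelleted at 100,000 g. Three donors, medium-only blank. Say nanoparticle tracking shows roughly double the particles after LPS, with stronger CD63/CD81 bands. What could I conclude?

Filtering and pelleting at 100,000 g collects small vesicles along with some other particles. Tracking counts them all, while CD63 and CD81 tie the increase to vesicles. Leftover serum particles could inflate the counts, but both arms share that medium and your blank measures its contribution, so serum would tend to shrink the ratio.

If the result holds across your three donors, you can conclude that a brief LPS exposure roughly doubles the small extracellular vesicle yield per culture over 24 hours. Equally seeded flasks are unlikely to diverge twofold in cell number that quickly, so increased release is the natural explanation. Report blank-subtracted counts, paired by donor.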